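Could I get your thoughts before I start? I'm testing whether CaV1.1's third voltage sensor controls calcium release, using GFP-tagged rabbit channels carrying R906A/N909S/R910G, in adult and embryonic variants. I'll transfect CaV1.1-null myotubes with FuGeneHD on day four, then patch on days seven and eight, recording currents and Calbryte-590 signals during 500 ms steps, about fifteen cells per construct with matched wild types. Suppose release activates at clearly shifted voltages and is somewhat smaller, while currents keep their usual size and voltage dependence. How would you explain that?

Let's draw CaV1.1 with two outputs, one opening its own pore and the other opening RyR1 in the sarcoplasmic reticulum. Its four voltage sensors need not contribute equally to both. We have altered gating-charge positions in the third sensor, and only one output has moved.

Could we simply have fewer channels, or fewer reaching the triads? That could shrink release, but it would mainly scale the curve down, and a clear shift in its midpoint is much harder to explain that way. We also have normal current size, which argues against a substantial loss of surface channels. Because contact with RyR1 enhances CaV1.1 current, particularly in the adult variant, it also argues against serious mistargeting. A modest targeting difference could contribute to the smaller amplitude, and we can look at GFP clustering for that, but it is unlikely to produce the shift.

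Next we ask whether Calbryte is reporting calcium entry as well as release. Over 500 ms it will see some, especially with the embryonic variant, which conducts more and opens at lower voltages. But entry is unchanged between each mutant and its wild type, so it cannot readily create the difference. It would more likely mask part of it or distort the embryonic curve. The adult variant, with its small, late-activating current, gives us the cleaner midpoint, as does the early rise of the signal.

So we would explain the result as the substitutions changing the voltage dependence of the third sensor, which drives RyR1 opening while contributing little to the voltage dependence of pore opening. Seeing this in both variants would show that the division of labour holds despite their different current properties. The shift is our main evidence, while the somewhat smaller signal could reflect less complete sensor movement or less efficient coupling. We could conclude that the third sensor controls release, without yet excluding contributions from the others.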